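# Cell lines at the air-liquid interface carry different depths of surface liquid

When comparing nanoparticle transport across air-liquid interface cultures, people usually match the dose per cm², confirm barrier integrity and assume a negligible liquid film. But after 24 hours at the interface, MLE-12 monolayers carry about 70 µm of liquid, while A549 monolayers carry less than 10 µm. Nebulizing can add about 14 µm, leaving a fourfold difference. Equal doses therefore start at unequal concentrations and distances from the cells. This holds for MLE-12 grown for 3.5 days on Matrigel and A549 grown for seven days without it, in different media, so depth may reflect the protocol as well as the line.

Transport differs too. Two hours after receiving 100 ng/cm² of aerosolized 18 nm citrate-coated gold, MLE-12 has passed much less than A549 and is clearing its surface liquid more slowly. The gap then closes, and both pass about 2% by 24 hours. Above 100 ng/cm², the fraction crossing A549 in 24 hours falls, while the fraction crossing MLE-12 stays constant up to 200 ng/cm².

Depth is the likely reason for both differences. A deep layer dilutes particles and lengthens their path, while a thin one concentrates them, probably promoting agglomeration at high doses. However, slower uptake by MLE-12 would produce the same lag.

Measure depth just before exposure. Pipette the liquid from spare inserts, about ten per line, and divide volume by area; 1 µL per cm² equals 10 µm. Below about 10 µm, you get only an upper bound. Primary alveolar cells carry about 5–15 µm, so prefer thin layers when mimicking lung.

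Also collect surface liquid, cells and basal medium separately at 2 and 24 hours. Rinse a 0.9 cm² insert twice with 300 µL of PBS to collect the surface fraction. Check that the three fractions total roughly 75–80% of the dose deposited in empty wells. This shows where particles are held up, though it cannot separate slow arrival from slow uptake.

Matching dose per cm² still gives comparable 24-hour results in these lines for 7–80 nm gold and ionic gold at 100 ng/cm². At 2 nm, MLE-12 passes more than A549. Whether the early lag extends to other sizes, surface chemistries or primary cells isn't established.

Before attributing an early lag to the cells, compare depths. If they match, look elsewhere. If they differ, top up the shallow culture to match and compare two-hour transport with and without the top-up. If nothing changes, investigate the cells, their secretions or the insert coating. If a lag appears, try equalizing depth first, and confirm that the gap between lines closes, since that remedy isn't established.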